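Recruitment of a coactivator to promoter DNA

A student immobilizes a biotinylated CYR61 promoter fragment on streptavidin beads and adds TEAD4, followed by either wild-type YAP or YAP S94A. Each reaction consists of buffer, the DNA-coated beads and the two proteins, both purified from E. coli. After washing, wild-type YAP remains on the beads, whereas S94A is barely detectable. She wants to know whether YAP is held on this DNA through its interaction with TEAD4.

Most people would begin by comparing mutant with wild type and attributing the lost signal to lost TEAD binding. Here that is correct.

Such reasoning becomes unsafe in cells or lysates, where S94A can also weaken association with SRF. A missing response could then belong to another partner, and establishing a TEAD requirement calls for depleting TEAD while keeping YAP wild type. This reaction, however, contains just two bacterially produced proteins. TEAD4 is the only partner available, so the ordinary comparison can go ahead.

1. Run both YAP preparations on a stained gel, and check that they are intact, soluble and matched in concentration. Degraded protein could mimic a binding defect.
2. Load one batch of DNA beads with TEAD4, wash it and divide it equally, so that both variants meet the same amount of partner.
3. Add each variant over the same range of concentrations. Include the usual background tubes, containing DNA beads and YAP alone, to measure sticking.
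4. Incubate and wash all tubes identically, because complexes dissociate during washing.
5. Elute the proteins and quantify YAP and TEAD4 within the linear range of detection. TEAD4 recovery should be similar across the loaded beads.
6. Subtract the matching background from each YAP signal and divide by the recovered TEAD4. Express the mutant value as a fraction of the wild-type value at each concentration.
7. Repeat with independent protein preparations to exclude a faulty batch.

If wild-type YAP is retained well above background and S94A is consistently retained poorly, the student can conclude that TEAD4 recruits YAP to this fragment through an interaction that depends on S94. No search for another partner is needed. Her conclusion concerns the assembled complex, and whether a cellular phenotype requires that complex is a separate question.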